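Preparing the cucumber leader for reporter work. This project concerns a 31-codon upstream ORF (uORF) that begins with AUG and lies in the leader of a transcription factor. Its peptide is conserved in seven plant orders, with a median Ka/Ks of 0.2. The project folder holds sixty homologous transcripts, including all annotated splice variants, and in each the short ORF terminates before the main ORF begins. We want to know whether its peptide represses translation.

1. Proceed directly to cloning. When some homologues fuse the two ORFs, we compare the fused fraction with that of known regulators, which can reach about a quarter. None are fused here, so nothing needs calibrating.
2. Build native and frameshifted leader reporters, restoring the frame before the uORF stop. This changes the conserved peptide while preserving its boundaries.
3. Normalize activity to a co-transfected control, then divide by normalized reporter mRNA, to isolate translation.
4. Read higher mutant translation as support for repression. No change is inconclusive, because regulation may need a metabolite.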